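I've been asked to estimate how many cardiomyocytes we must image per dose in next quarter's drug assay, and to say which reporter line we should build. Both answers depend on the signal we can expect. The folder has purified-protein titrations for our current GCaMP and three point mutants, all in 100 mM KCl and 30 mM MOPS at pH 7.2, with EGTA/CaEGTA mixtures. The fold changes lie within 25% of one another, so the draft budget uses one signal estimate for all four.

That buffer has no magnesium, and cytosol has roughly 0.5–1 mM free. Millimolar Mg²⁺ binds calmodulin and can raise a GCaMP's calcium-free fluorescence severalfold while leaving its saturated fluorescence alone. One substitution can greatly change this effect, so I can't apply a shared correction. These four could give very different signals in cells, which makes the budget premature. All four stay in while I do the following.

1. Above all, I need new endpoints. I'll read each protein at matched concentration, calcium-free and saturated, with and without 1 mM free Mg²⁺. I'll use cytosolic pH and allow for chelation when calculating free ions.

2. I'll rank by R = Fsaturated/Fcalcium-free with magnesium, checking the order at 0.5 and 2 mM. I'll also calculate M, the calcium-free reading with magnesium divided by that without. If only the baseline moves, the new R will equal the old R divided by M.

3. I'll remeasure Kd, the Hill coefficient n and the kinetics in magnesium, since competition can weaken apparent calcium affinity.

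4. At resting calcium c, activation is θ = cⁿ/(Kdⁿ + cⁿ), and maximum ΔF/F₀ is R/[1 + (R − 1)θ] − 1. Feeding the old numbers into this would leave the magnesium error in place. I'll trust ratios between sensors most, since cells may deliver half of R − 1 or less.

5. I'll compare saturated brightness separately, because a sensor with a wide range may still be too dim for short exposures.

6. I'll express the candidates side by side in our cardiomyocytes and record responses to pacing and ionomycin, watching for plateaus or non-exponential decays that suggest saturation.

The evidence for this effect covers few sensors, and advantages need not carry between cell types. The choice of line and the cell counts will therefore come from that pilot's signal and variability.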